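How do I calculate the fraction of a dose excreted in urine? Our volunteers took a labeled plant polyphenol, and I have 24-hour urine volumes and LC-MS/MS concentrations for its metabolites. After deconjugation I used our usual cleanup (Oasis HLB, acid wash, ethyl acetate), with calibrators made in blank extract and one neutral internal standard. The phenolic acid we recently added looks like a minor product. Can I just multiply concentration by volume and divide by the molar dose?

First check whether that product really is minor. Your cleanup can discard roughly 90% of some phenolic acids while sparing most compounds, and neither your calibrators nor your internal standard would reveal it. Evidence is too slim to predict which ones. Add all your metabolites to predose urine before extraction, and separately to finished extracts, three times each, on both HLB and Bond Elut Plexa. The before/after area ratio gives recovery. Plexa may rescue the acid but lose polar neutrals, so inspect every compound. If losses are large, re-extract under better conditions before doing your calculation.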